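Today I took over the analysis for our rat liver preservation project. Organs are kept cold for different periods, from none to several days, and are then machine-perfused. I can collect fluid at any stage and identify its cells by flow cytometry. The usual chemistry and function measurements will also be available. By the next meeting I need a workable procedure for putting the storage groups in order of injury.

The decision that matters most is when to collect. My instinct is to catch the first fluid out, since loosened cells should be waiting in the vessels. But I can only count intact cells, and a severely injured liver delivers its intact hepatocytes later. Its opening share can be nearly an order of magnitude below a moderately injured liver's, which would turn part of my ranking upside down. I do not know whether the early cells have burst or are still attached. Either way, I need fluid that has gathered cells throughout the run.

So I will first send 100 ml to a separate vessel. Next I will recirculate about 400 ml for three hours at 21 °C. Time and pressure limits must match across livers, or I will be comparing different portions of a changing release.

At the end I will mix the reservoir and collect it before anyone flushes the organ. A final flush should give the right order too, but with narrower gaps, so the reservoir gets priority.

I then have an hour to concentrate the cells at 200 g and stain for ASGR1, CD45 and SE1. After gating whole nucleated cells, I will call those carrying only ASGR1 presumed hepatocytes. My score is 100 times their number divided by the nucleated total. I will tabulate the raw counts beside it, because leukocyte release drops with injury and shrinks the denominator.

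This approach has little evidence behind it, so I will check that higher scores go with more AST, less bile and lower oxygen uptake. An early sample poor in hepatocytes but rich in AST and potassium will be a warning of severe damage. If our protocol has to differ, I will first try initial, recirculated and final fractions on fresh, moderately injured and severely injured livers. I will present group rankings without declaring any single organ viable.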